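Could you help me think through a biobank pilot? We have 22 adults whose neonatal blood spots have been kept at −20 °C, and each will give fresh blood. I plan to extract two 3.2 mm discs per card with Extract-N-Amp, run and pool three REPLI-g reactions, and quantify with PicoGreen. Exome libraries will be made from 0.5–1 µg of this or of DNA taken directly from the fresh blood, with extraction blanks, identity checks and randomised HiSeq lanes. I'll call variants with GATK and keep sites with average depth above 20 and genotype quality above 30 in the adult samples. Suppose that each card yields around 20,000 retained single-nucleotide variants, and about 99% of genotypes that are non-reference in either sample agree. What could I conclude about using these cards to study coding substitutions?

Amplifying scarce DNA can drop alleles or introduce errors, but either would appear as disagreement with the unamplified fresh blood. Your comparison counts genotypes that are non-reference in either sample, so it captures both missed and spurious variants without being padded by reference matches. Filtering on the adult samples also leaves poor card calls exposed. Amplification and all other errors together therefore affect only about 1%, roughly 200 genotypes per person, and 20,000 variants is a normal exome yield.

You can conclude that cards stored and processed this way are suitable for studying coding substitutions, giving nearly the same genotypes as fresh blood at sites passing your filters.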